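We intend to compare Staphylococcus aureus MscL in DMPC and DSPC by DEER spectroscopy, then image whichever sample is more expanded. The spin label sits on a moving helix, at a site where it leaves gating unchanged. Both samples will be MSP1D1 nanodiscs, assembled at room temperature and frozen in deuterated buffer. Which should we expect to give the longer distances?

One normally worries that the label distorts the channel, but yours leaves gating intact.

The harder issue is forecasting a small, fenced-in system from the behavior of a large, free one. Once a boundary sets the area, packing depends on how many molecules get trapped inside. In your discs the scaffold sets that area, so choosing DMPC because it makes thinner liposomes could mean dismissing the useful sample as a negative control.

My tentative bet is DSPC. Contrary to bulk thickness, E. coli MscL expands in DSPC discs assembled far below the lipid's 55 °C melting point, and stays closed in DMPC. Tension from a lipid shortage is one possible explanation. The evidence covers only that channel, so let your measurement decide.

Keep the assembly at room temperature and add a DOPC control. Simulate the closed distribution, remembering that a pentamer gives two distances per state. Image the condition that reproducibly shows less overlap with that simulation, and a greater earth mover's distance from it, than the control.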